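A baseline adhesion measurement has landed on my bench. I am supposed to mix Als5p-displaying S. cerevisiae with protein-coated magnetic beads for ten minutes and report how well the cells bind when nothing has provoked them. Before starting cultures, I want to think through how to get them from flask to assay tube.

I should grow the cells in buffered medium and assay them right there, with no centrifugation. My habit would be to pellet and wash, but one spin with gentle resuspension raises these cells' initial adhesion and aggregation about 1.7-fold, even in unchanged medium. Merely staying away from the vortexer would leave my baseline inflated. With 50 mM MOPS at pH 5.5 in the growth medium, I have no buffer to exchange. I'll gently pipette 1 ml portions from the flask and add the beads directly.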